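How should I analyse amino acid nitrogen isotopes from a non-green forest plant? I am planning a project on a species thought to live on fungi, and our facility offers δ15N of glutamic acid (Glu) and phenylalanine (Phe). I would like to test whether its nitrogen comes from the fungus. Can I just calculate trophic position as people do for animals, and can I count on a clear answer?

Use the surrounding autotrophs as a baseline for each amino acid individually. The animal calculation works because feeding lifts Glu while barely moving Phe. In plants that live on fungi, both stand about 10‰ above local autotrophs. Subtract one from the other and you lose that signal, leaving a trophic position near or under 1, as though the plant were an ordinary producer.

In the field, set out replicate 2 × 2 m squares, each containing your species and several autotrophs. Take shoots without fungal tissue, because colonised roots can potentially disguise the Phe enrichment. Try to collect equivalent organs at equivalent stages. That is sensible but not proven to help, the concern being a difference of up to roughly 4‰ between emerging and fruiting stalks.

At your desk, work out these two quantities for every square:

εGlu = δ15N Glu(target) − mean δ15N Glu(autotrophs)

εPhe = δ15N Phe(target) − mean δ15N Phe(autotrophs)

Then look at how much the autotrophs differ among themselves. When both ε values are plainly larger, the result agrees with a fungal nitrogen supply. When just one is, or the offsets are only a few per mil, repeat with matched tissues before making a firm claim. When neither is, say that you found no support. Get bulk δ13C, δ15N and nitrogen concentration too, as these are normally raised in such plants.

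A clear answer is not guaranteed. The pattern recurs in Japanese species with arbuscular, ectomycorrhizal and saprotrophic partners when stalks are compared with autotroph leaves, but Petrosavia shows only weak Phe enrichment, and a diluted contribution may be missed. Even a strong result won't reveal why the enrichment arises, whether the nitrogen arrived as organic compounds, or whether carbon moved.

Budget for the neighbouring plants and make the two ε values your main result.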